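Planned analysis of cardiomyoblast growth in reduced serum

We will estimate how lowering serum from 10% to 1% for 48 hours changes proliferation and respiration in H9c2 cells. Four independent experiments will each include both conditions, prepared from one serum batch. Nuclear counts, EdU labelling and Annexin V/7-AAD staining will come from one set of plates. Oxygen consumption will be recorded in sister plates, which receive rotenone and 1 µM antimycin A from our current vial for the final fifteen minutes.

The source of antimycin matters when cells are grown in it, particularly at high micromolar doses, and their arrest is attributed to complex III. One lot may then halt division while others do not, so several must be compared. In this design, antimycin is added only at the end of respirometry to define non-mitochondrial oxygen consumption. The cells scored for growth never encounter it, and it cannot cause their phenotype. We will use the current vial, with the routine check that oxygen consumption falls to a low, stable plateau.

Growth will be expressed as log2(final count/initial count). Replicate wells will be averaged within each experiment, and the 10% serum value will be subtracted from the 1% value. We will report the four paired differences, their mean and its 95% confidence interval. EdU and cell death fractions will be compared in the same way, to distinguish reduced division from cell loss.

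Mitochondrial respiration will be the basal rate minus the rate after inhibitors, normalized to cell number. Differences will be interpreted as effects of serum reduction under these culture conditions.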